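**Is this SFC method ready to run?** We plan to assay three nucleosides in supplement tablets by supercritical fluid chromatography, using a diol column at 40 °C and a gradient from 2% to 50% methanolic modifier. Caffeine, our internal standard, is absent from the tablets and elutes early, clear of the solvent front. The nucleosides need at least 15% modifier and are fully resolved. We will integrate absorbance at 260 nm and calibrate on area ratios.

**Best answer.** All your results are divided by one peak that is measured under different conditions from the rest. If those conditions make the detector erratic, the divisor's scatter gets into every concentration.

That can happen with electrospray mass spectrometry. A standard emerging in nearly pure CO2 can give unreliable areas, probably because the spray pulses, and people then start the gradient a few points below what the first analyte needs.

But this requires a spray, and your areas come from absorbance in a flow cell. Nothing you measure depends on ionisation, so the low start simply does its job of holding caffeine away from the front. Keep the 2% start, calibrate on the ratios and run the tablets as planned.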